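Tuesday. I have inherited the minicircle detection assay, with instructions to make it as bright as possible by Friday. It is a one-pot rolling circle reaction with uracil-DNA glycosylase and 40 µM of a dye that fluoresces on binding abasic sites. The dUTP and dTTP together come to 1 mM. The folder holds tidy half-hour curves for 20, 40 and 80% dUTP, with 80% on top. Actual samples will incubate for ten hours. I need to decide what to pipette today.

My first impulse is to take 80%, but those curves cover only a twentieth of the incubation. In this chemistry, uracil-heavy mixes win the first 100 minutes or so, and mixes under roughly 2% win the long haul. Nothing in the folder goes late enough or low enough to show that.

What can my dye cover? Sites come to about the dUTP fraction multiplied by the dUTP and dTTP used up. If the whole 1 mM goes, 40 µM dye is matched at 4%. That is only bookkeeping, and I can't tell whether dye shortage, quenching among clustered labels or poorer synthesis matters most. I'll have to measure.

So today I'll pipette 0, 0.5, 1, 2, 10 and 80%, with the pool fixed, and log ten full hours. Tomorrow I'll take off the 0% baseline, rank the final points and see which traces are still rising. My bet is 1%, held loosely because it may not transfer to our circle. If 0.5% tops the list, Wednesday's run goes lower. Thursday is for replicating the best fraction and the adjacent ones.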